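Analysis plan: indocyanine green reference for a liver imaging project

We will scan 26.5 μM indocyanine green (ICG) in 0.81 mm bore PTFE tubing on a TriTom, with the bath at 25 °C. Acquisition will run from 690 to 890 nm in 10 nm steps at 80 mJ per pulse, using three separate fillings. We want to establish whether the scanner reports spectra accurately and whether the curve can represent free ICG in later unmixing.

Agreement between ICG and its cuvette spectrum will not be our test of the scanner. Under these conditions ICG images as a ring and its spectrum is displaced about 20 nm to the red. Its bands, near 720 and 780 nm in a cuvette, also become more similar in height. Recalibrating to remove this difference would build an error into other measurements. The analysis will instead rest on nickel sulfate.

1. We will prepare ICG, 99.2 mM copper sulfate and nickel sulfate, matched to a peak optical density of 1 per centimeter, and record each solution's cuvette spectrum, A(λ).

2. Every scan will contain these solutions and water in four identical tubes.

3. Before averaging, we will examine the ICG cross-section against the more uniform sulfate discs. A filled ICG disc will not by itself count as validation.

4. We will segment each tube and subtract background to obtain its mean signal, S(λ).

5. We will compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ). Copper then matches by definition and provides no evidence of accuracy.

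6. We will compare P with A for nickel and then for ICG, recording band positions, band height ratio and amplitude relative to the sulfates. This separates scanner error from a change specific to the sample, but cannot separate the container from the dye.

7. Given a ring and a shift, we will flush the tube with water and rescan for retained dye, since adsorption to PTFE is the probable source of the ring. The spectral change could come from aggregation on the wall or from the dye's response to intense pulses. We will try another tube material first and fresh dye at lower energy second, treating both as unproven remedies.

If nickel departs from its cuvette spectrum, we will investigate the scanner and standards before interpreting ICG. If nickel matches and ICG does not, we will preserve the calibration, apply no 20 nm correction, and exclude the tube curve as a free ICG reference.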